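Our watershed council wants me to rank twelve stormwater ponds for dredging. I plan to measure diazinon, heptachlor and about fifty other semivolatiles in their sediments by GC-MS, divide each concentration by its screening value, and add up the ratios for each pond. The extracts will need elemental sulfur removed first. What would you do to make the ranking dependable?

A rushed ranking could understate ponds dominated by compounds lost during cleanup. Don't default to tetrabutylammonium sulfite because of the pesticide warning about copper powder. In clean solvent, coarse, acid-activated, rinsed copper granules leave fewer semivolatiles poorly recovered, and preserve around 80–90% of diazinon and heptachlor through overnight refrigeration. Real extracts remain unproven, so try granules on triplicate spiked pond extract, subtracting a treated, unspiked aliquot. Rank using granules if the sulfur disappears and the compounds driving your scores recover adequately. Otherwise, test the sulfite on fresh extract and use the better cleanup.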